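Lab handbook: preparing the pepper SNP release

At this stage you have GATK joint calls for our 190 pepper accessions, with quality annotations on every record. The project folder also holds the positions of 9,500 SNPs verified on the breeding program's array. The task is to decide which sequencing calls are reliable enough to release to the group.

A release recalibrated on every array marker can contain many false SNPs, because verified sites may still sequence badly.

1. Pull the markers from our raw calls, since the model learns from our annotations.
2. Discard those with QD < 2, FS > 60, MQ < 40 or SOR > 3, so artifacts do not become good examples.
3. Give VariantRecalibrator only the remainder as training and truth. Bad sites left in truth drag down the cutoff, because a 99.9% tranche must keep nearly all of them.
4. Recalibrate the raw callset, as only the resource needs cleaning.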